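Dear student, how often does blocking something really stop it?

Methylation protects DNA from the restriction enzyme Eco72I, so you might expect a methyl group on one strand to shield a site. Yet an overnight digest can cut roughly half of such molecules, for reasons unknown. Anyone counting on full protection underestimates the cutting.

In yeast, securin both activates and restrains the enzyme that separates chromosomes. Deleting securin delays separation, but triggering its destruction can hasten it, probably because the surviving portion still activates the enzyme without holding it back. In both cases, something treated as zero appears large enough to change the result. Now to your project.

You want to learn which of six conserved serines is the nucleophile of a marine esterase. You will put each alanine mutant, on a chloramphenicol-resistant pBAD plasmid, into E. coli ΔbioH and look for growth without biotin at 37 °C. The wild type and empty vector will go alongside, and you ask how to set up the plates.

Your alanine mutant is another presumed zero, and whatever it retains will count for more as you make more of it. Its feeble activity corresponds to the surviving securin, while induction, like a long digest, gives a weak reaction ample opportunity. Since a cell needs just a few hundred biotin molecules, all six mutants could grow, and the true nucleophile would seem dispensable.

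Unlike the yeast workers, you cannot turn to a deletion, which says nothing about individual residues. Limit expression instead. Score on M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, chloramphenicol and 0.1 U/mL avidin, without arabinose. The wild type must grow and the empty vector fail. If the wild type needs inducer, use the least that works. Pour a second set with 0.02% arabinose, and read growth that appears only there as consistent with loss of the nucleophile.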